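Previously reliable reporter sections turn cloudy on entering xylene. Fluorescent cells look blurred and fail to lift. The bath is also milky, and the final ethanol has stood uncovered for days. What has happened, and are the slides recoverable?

Water has almost certainly been carried into the xylene. Uncovered ethanol absorbs moisture, so the sections never fully dehydrated. The resulting droplets cloud the bath and blur the image, while damp tissue adheres poorly to the capture film.

The slides can probably be rescued for capture. Try one first:

- Replace the absolute ethanol and every xylene bath, using dry jars and a newly opened bottle of ethanol.
- Take the slide back through two or three changes of absolute ethanol, 30 to 60 seconds each.
- Clear in two changes of xylene, two to five minutes each. Any haze means it needs more dehydration.
- Dry for five minutes in the fume hood and capture immediately with a new cap.

If the section clears but still won't lift, give it 15 minutes in a desiccator, check that the cap sits flat, and test the laser spot beside the tissue.

Fluorescence and RNA are less certain to recover. Extra solvent exposure can dim fluorescent proteins, and residual water lets RNases work. If you need RNA, scrape a rescued section and compare its RIN or DV200 with a good batch. Cut fresh sections if quality has dropped or positive cells are ambiguous.

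From now on, pour the final ethanol fresh each session and keep the jars covered.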